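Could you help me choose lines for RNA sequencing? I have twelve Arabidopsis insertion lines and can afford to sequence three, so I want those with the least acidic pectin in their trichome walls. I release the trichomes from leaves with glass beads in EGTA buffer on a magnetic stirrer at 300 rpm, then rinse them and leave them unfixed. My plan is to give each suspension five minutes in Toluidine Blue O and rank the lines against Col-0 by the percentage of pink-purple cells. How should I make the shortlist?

Lengthen the stain to about an hour before ranking anything. Gently stirred trichomes mostly remain clear or faint at five minutes even when they contain pectin. Vortexed ones colour that quickly, probably because injury admits the dye, although this is unproven. Your ranking could therefore send the three least damaged lines for sequencing.

Stir every line at the same speed for the same duration. Mix 20 µL of rinsed suspension with 20 µL of 0.02% (w/v) aqueous dye in a closed tube, and leave it for 60 minutes in the dark at room temperature.

The hour rests on qualitative evidence, so first sample Col-0 and a few contrasting lines at 5, 30, 60 and 120 minutes, with vortexed trichomes as a dye control. Adopt one time at which all have levelled off.

Score whole trichomes in aqueous mounts as pink-purple, blue-green, mixed or faint/unstained, dividing each count by all cells examined. Shortlist lines that stay pale after extended staining, and confirm them with Ruthenium Red before paying for sequencing.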